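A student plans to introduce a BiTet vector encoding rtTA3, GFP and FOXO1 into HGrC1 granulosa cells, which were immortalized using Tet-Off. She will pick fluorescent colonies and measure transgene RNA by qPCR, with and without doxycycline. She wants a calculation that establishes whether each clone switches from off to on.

Untreated HGrC1 clones can already express a Tet-On transgene, probably through resident tTA, though picking may favor leaky integrants.

With efficient amplification, expression relative to a reference gene is E = 2^(−ΔCt), where ΔCt is transgene Ct minus reference Ct. Fold induction is E(treated)/E(untreated). This scaling makes every untreated sample one, even when its transcript is abundant, so establishing an off state requires E(untreated) itself.

Measure both values in a pilot before picking colonies. Proceed only with a low baseline and strong induction, then apply that requirement to every clone.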